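Ultraviolet absorbance is meant to show how much of a nitric oxide donor, S-nitrosoglutathione, has yet to break down. I read that with a thiol and enough selenite it can vanish in minutes, after which secondary products absorb at the same wavelength. A late reading reports donor that is no longer there.

My other reading was on NMR of fecal extracts, where peak areas give metabolite concentrations. A broad hump, probably from leftover macromolecules, can lie beneath the peaks and get integrated with them, inflating the weakest most. In both methods, something else in the tube answers in the window reserved for the analyte.

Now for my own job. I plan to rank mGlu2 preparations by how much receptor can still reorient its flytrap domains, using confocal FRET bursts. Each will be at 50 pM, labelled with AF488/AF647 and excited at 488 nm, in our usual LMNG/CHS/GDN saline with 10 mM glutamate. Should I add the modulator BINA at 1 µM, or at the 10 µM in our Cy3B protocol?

Here too I would be reading a weak signal through other ingredients, and a detector adds up whatever reaches it. At 10 µM there are 200,000 BINA molecules per receptor, so a feeble glow would suffice. My bursts correspond to the small NMR peaks, and BINA to the hump or the absorbing products. Dim bursts would disappear, and stray donor-channel counts would lower apparent FRET, so I could misjudge a good preparation. I cannot filter this contributor out or read before it appears, because I need it throughout.

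The choice rests on a particular, qualitative observation: BINA raises the background at 488 nm, probably by fluorescing, although 10 µM works with green excitation. With saturating glutamate, 1 µM keeps bursts distinguishable and still gives full reorientation. I will use 1 µM, from a tenfold weaker stock to keep the solvent unchanged, and check that protein-free blanks lie well below the burst threshold before subtracting background in each channel.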